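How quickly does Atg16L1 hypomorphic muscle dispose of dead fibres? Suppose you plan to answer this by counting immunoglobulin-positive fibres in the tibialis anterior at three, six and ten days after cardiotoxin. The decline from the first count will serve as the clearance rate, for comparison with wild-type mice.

Mutant clearance may look falsely fast. Your starting count includes many normal-looking fibres outside the lesion that contain immunoglobulin and displaced dystrophin, a zone absent from wild-types. Judging only from how sections look, they survive, since by day 6 the region has lost its immunoglobulin and recovered sarcolemmal dystrophin. You would score that as removal.

List these fibres apart from damaged, infiltrated ones. At day 6, check whether their region has more small, centrally nucleated fibres than uninjured mutants, confirming with embryonic myosin. Unless it does, calculate clearance without them.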